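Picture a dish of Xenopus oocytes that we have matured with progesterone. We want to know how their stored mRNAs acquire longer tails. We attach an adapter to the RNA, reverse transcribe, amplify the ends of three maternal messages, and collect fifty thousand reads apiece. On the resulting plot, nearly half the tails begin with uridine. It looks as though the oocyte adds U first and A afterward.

Before you draw that pathway, remember that all those reads passed through one procedure. Ligation-PCR can show abundant junction uridine that other methods scarcely see, and recounting the reads preserves any bias. So make ribodepleted RNA-seq libraries from the same stage. For each message, find a few dozen reads crossing into the tail, and calculate the fraction with U at each early position. Do the amount and location match your amplicons? They may, since junction uridine can be real. Until they do, report a possibly technical observation and leave the pathway undrawn.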